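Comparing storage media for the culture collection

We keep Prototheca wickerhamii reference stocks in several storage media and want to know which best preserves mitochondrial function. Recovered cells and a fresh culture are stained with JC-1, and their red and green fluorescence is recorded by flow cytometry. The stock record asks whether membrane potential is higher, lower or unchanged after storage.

1. Include CCCP-treated fresh cells in every staining batch, preferably at several concentrations, with a matched solvent control. This uncoupler should lower red/green, but in P. wickerhamii it can raise it, so a high ratio need not mean well-energized mitochondria. Evidence for this reversal is thin, and your control shows whether it applies here.
2. Subtract each sample's unstained background, calculate R = red/green, and then calculate F = R(sample)/R(matched fresh control). Inspect both channels to see which moved.
3. Judge CCCP before ranking any media. An F clearly below 1 provisionally permits the normal reading. Otherwise, or without CCCP, record any shift as "possible mitochondrial perturbation, direction unknown," and give the reason. Never reverse the ranking, since staining may be unrelated to potential.
4. Test separate aliquots with propidium iodide and DCFH-DA. Leaky cells may stain differently, while oxidation makes mitochondrial involvement more plausible without giving a direction.
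5. Enter "higher" or "lower" only when a second potential probe agrees and passes its own uncoupler control. Do not certify stocks on an unchanged ratio, because it does not exclude injury.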